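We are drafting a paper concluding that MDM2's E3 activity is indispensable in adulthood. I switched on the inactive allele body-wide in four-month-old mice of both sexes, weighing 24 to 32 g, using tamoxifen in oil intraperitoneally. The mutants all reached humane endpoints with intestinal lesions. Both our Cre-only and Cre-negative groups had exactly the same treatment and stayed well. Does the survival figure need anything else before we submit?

Curves like yours can arise when two things coincide: the allele lets p53 accumulate, and the injection stresses the gut. Each control group experiences only the injection, so both stay healthy even if your mutants could have survived a different induction. The missing experiment is a change of route.

Once your protocol covers it, induce a few mutants and Cre-only littermates subcutaneously, matching your original doses. The usual course from a 20 mg/mL stock is 150 µL on the first day and 100 µL on the following three. Vary the site along the back, inspect for leakage and record daily weights.

At five and ten days, assess intestinal histology and p53, and compare allele-specific PCR with your stored tissue. Survival only counts if recombination is similar. Keep other animals for several months, checking lipase, ALT, AST and final recombination. Log male hernias separately, as these can appear around day 60 in any genotype.

The mechanism is unproven and long-term evidence is sparse. Still, if well-recombined mutants live, "indispensable" has to go.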